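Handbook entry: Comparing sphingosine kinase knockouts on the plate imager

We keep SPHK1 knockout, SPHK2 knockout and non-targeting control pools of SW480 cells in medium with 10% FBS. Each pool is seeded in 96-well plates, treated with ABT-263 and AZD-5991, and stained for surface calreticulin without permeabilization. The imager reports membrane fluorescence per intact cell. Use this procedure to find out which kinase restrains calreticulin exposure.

1. After 24 hours in complete medium, rinse and switch to 5% delipidated FBS. Ordinary serum supplies sphingosine-1-phosphate (S1P), the kinases' product, so even a complete SPHK1 knockout could resemble the control.
2. Keep a duplicate plate in 5% ordinary FBS, ideally from the same lot, to reveal any serum dependence.
3. Treat for 20–24 hours with a submaximal stimulus chosen for each medium, because lipid removal may sensitize cells.
4. Include control cells with 100 nM PF-543 as an independent test of SphK1. Micromolar doses also engage SphK2, but needing them in ordinary serum does not implicate that isoform.
5. Divide each stimulated knockout or inhibitor signal by the stimulated control signal in the same medium, since baselines may differ. Enhancement from both SPHK1 loss and 100 nM PF-543 in delipidated serum supports SphK1.
6. Add back albumin-bound S1P at the level measured in ordinary medium, and see whether enhancement falls. This check matters because masking by S1P is unproven, and delipidation removes other lipids too.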